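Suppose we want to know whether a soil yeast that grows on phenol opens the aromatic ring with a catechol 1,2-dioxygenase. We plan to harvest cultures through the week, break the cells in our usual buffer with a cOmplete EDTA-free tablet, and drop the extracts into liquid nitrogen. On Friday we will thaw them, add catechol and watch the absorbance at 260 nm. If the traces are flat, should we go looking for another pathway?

A trace rises because working enzyme turns catechol into muconate, so Friday's slope reports only the activity that survives until Friday. That may be very little. His-tagged Acdo1p, a catechol 1,2-dioxygenase made in its native yeast Blastobotrys raffinosifermentans, can lose more than nine tenths of its activity to that very tablet. Liquid nitrogen destroys its activity, and a day in the refrigerator costs the lysate about half. Our soil yeast's enzyme may differ, but we should take the same precautions and check before trusting either tablets or freezing, even with a cryoprotectant.

So change the timetable, and assay each culture as you harvest it. Break the fresh cells cold, near pH 7.5, with no tablet and no EDTA, and walk straight to the spectrophotometer. Use 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Keep out EDTA, nickel, zinc and polyethylene glycols, which all strongly inhibit Acdo1p.

Run a known-active control and a background control. For a cloned gene, the background is empty-vector lysate. For our wild isolate, use blanks lacking extract or catechol. Remember that an active control from another species may tolerate a buffer that your enzyme cannot.

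Subtract the background from the absorbance change per minute at 260 nm. Multiply by the assay volume, then divide by the product of 16.8, the path length in centimetres and the sample volume. That gives units per millilitre.

What about proteases? If they force you to use an inhibitor, divide fresh, untreated extract, and give one half water and the other your usual dose for your usual time. Adopt the inhibitor only if the activity holds.

Flat traces on Friday, then, would settle nothing, and you could not count on desalting to revive those tubes. Before looking for another pathway, grow new cells and measure their tablet-free extract immediately.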